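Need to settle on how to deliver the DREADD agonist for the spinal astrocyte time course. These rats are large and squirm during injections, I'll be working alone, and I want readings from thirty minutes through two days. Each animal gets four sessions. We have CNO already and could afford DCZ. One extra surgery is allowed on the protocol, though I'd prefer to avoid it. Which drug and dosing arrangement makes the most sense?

I'd give DCZ as a single subcutaneous injection of 0.1 mg/kg per session, with the rat awake, and skip the surgery. It acts quickly enough for your thirty-minute reading and avoids CNO's conversion to clozapine, while the subcutaneous route is much easier than IP with a large, squirming rat. I'm assuming you want to follow the aftermath of one activation, since the drug will have cleared well before two days.

1. Prepare 0.1 mg/mL to give 1 mL/kg. Use the water-soluble salt in saline, correcting for salt weight, or dissolve freebase in DMSO and dilute to 1 to 2 percent DMSO. Match the vehicle.
2. Spend three to five days practicing a towel wrap and scruff lift, followed by a treat. Inject under the loose shoulder skin with a 25 gauge needle. A butterfly line lets the rat wriggle without pulling the needle out, provided you account for its dead volume.
3. Habituate and take a baseline before dosing, then test at 30 minutes and 1, 2, 4, 8, 24 and 48 hours. Stagger injections by the time it takes to test one rat, and have someone code the vials beforehand.
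4. Run two DCZ and two vehicle sessions in counterbalanced order, at least a week apart, with control-vector rats on the same schedule. Require a return to baseline each time, because astrocyte-driven sensitization can outlast the drug.

Avoid using isoflurane to manage the squirming. Mechanical hypersensitivity appears to depend on touch and movement as astrocyte Gq activation begins, so dosing under anesthesia can abolish it, and even a brief exposure may be a risk. Let each rat move freely for at least 15 minutes after injection, keeping handling consistent.

Pilot the dose in two or three rats first, particularly if your earlier results used CNO. If direct comparison with those results matters most, keep your established CNO dose and route. If injections remain a struggle, train the rats to take DCZ in a small treat, accepting a slower, more variable onset.

If you need continuous activation for two days, DCZ in drinking water is the simplest option, after a loading injection, though intake varies. I'd reserve the surgery for a programmable pump if steady exposure proves essential, since an ordinary osmotic pump can't switch off between sessions.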